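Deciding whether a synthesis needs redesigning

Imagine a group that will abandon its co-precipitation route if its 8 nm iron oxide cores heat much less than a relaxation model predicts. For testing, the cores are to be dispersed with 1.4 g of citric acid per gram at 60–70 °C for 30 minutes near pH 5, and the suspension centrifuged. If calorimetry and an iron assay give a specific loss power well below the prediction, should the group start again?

The comparison is not yet a fair one. The model describes magnetic cores, whereas the assay counts every form of iron. In a fluid prepared by this route, the nonmagnetic share is often near one half, and it contributes almost no heat. Sound cores can therefore appear to miss a prediction by a factor of two.

The appropriate mass can be obtained from the final fluid's magnetization. Freeze a known volume at 250 K and record its moment in fields reaching 5.5 T. Deduct the diamagnetism of water, then project the linear high-field segment back to zero field to find the spontaneous moment, m₀. The magnetic oxide concentration is c = m₀/(σ × aliquot volume), and specific loss power is heating power/(c × heated volume).

For these cores, 50 A·m²/kg serves as a working magnetization σ. Quote it, because the answer changes in direct proportion. Cross-check by setting magnetic iron, roughly 0.7c, against the assay, including at the lowest reasonable σ.

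Judge the synthesis by comparing the model with the loss power per gram of magnetic oxide.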